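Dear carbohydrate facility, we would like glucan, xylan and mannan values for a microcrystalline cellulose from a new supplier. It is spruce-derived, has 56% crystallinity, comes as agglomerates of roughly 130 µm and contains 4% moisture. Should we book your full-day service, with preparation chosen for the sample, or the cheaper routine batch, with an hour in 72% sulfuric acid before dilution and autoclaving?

Thank you for the details. A routine method assumes that material moves as freely in your sample as in those used to establish it. Where passage is restricted, a low reading may reflect only the restriction. Cell biologists meet this when a fine membrane between two cultures hides lipid transfer, possibly by holding back its carriers.

They can dispense with their membrane, but your obstacle would be the packed cellulose itself, which acid probably enters slowly. We suspect that the routine batch would understate glucan and make the supplier's product seem rich in hemicellulose.

Please book the full day. Certain agglomerated grades leave residue after one hour, although finer ones of much the same crystallinity dissolve. We will ball-mill and dry your powder, then swell 5 mg triplicates in 50 µL of acid for four hours at room temperature before dilution and autoclaving. Since this approach has had little testing, we will include one-hour swells and an easily hydrolysed control. Extra glucose with unchanged xylose and mannose would show that the hour was insufficient. We will report against dry mass and state any unexplained fraction, which may remain around 6–7%.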